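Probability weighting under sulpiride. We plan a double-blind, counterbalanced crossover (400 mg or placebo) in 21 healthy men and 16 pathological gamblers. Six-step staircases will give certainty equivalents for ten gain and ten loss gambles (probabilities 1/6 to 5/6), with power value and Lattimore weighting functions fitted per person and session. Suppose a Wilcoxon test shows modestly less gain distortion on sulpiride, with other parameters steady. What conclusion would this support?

It would support the conclusion that sulpiride, a D2/D3 antagonist, modestly reduces probability distortion for gains in this pooled sample, with no detected change for losses. The blinded, counterbalanced comparison within each person justifies attributing the shift to the drug.

The chosen equations are unlikely to have produced it. Between 1/6 and 5/6, Lattimore and other standard two-parameter weighting functions trace very similar curves, and any misfit applies to both sessions. A change in value curvature or elevation could leak into distortion, but both stayed steady. The shift therefore most plausibly reflects the choices themselves, with less overweighting of unlikely gains and less underweighting of likely ones.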